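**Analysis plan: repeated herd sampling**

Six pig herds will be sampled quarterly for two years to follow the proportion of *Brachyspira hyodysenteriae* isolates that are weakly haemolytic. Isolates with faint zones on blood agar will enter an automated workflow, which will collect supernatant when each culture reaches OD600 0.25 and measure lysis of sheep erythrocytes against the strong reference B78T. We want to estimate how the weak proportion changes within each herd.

Every provisionally weak isolate, particularly any outside the European weak subclade, will also be harvested at OD600 0.55 ± 0.05, with B78T and a known weak control at matching density. Isolates of this species can appear weak on agar and at 0.25 yet be indistinguishable from B78T at 0.55, so one collection point could merge two phenotypes in our counts.

These densities will be the platform's starting settings, checked against a bench spectrophotometer. Each quarter, we will count isolates that remain low as weak and tally those that reach B78T separately.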